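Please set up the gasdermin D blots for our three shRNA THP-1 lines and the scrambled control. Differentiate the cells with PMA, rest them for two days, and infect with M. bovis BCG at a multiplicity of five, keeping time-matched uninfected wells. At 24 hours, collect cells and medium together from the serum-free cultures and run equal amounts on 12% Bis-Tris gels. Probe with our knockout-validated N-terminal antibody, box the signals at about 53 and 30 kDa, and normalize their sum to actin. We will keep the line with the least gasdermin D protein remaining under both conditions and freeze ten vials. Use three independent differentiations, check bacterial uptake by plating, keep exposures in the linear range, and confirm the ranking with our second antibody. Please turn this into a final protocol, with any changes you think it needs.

Adding the 53 and 30 kDa bands gives me the remaining gasdermin D only if every molecule is either intact or cut at the inflammatory caspase site. That is reasonable after a strong inflammasome trigger, but BCG lacks ESX-1 and activates that pathway relatively weakly. Over 24 hours it can also induce apoptosis, and caspases 3 and 7 cut gasdermin D after Asp87, leaving pieces of about 43 and 10 kDa. Both fall outside my boxes, so a line that is more prone to apoptosis could look like the better knockdown.

I can't say how much of this cleavage will occur, and an equal fraction in every line would leave the ranking intact. However, different hairpins and different residual gasdermin D levels could well change how the cells die. Knockout validation establishes specificity without telling me which fragments I will see, since an N-terminal epitope could lie on either side of Asp87. The second antibody would repeat the error if I used the same boxes.

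The other weak points seem covered. Collecting medium with the cells retains released protein, serum-free culture avoids albumin overload, plating checks for unequal uptake, and the two-day rest lets the PMA response subside. Uninfected wells also give me a ranking largely free of cleavage.

I will therefore differentiate all four lines three times independently, rest them for two days, and infect at a multiplicity of five with matched uninfected wells and uptake plating. At 24 hours I will collect cells plus medium and load equal amounts on 12% Bis-Tris gels, keeping the dye front on the gel. The change is to image uncut membranes in the linear range and include any 43 or 10 kDa gasdermin D band in the actin-normalized sum, relative to the matching scrambled control. After confirmation with the second antibody, I will freeze ten vials of the line lowest in both conditions, letting the uninfected ranking decide if those fragments are prominent, since small pieces blot unevenly.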